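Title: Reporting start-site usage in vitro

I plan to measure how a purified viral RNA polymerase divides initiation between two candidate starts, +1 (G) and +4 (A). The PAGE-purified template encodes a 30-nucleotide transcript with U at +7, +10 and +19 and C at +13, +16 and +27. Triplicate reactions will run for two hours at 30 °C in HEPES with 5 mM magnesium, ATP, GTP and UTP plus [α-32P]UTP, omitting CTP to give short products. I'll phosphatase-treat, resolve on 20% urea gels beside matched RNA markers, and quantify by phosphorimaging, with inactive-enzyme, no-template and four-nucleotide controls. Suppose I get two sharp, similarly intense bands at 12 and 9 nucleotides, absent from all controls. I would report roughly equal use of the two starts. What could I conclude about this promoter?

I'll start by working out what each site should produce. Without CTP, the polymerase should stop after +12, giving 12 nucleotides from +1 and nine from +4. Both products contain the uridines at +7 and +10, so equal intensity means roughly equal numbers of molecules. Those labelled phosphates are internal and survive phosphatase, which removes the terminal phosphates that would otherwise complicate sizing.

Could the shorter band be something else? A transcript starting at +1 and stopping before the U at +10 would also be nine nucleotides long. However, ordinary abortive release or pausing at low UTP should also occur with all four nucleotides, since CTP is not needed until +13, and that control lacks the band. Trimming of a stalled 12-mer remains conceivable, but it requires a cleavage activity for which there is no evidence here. Could the longer band be something else? Over two hours, misincorporation or trace CTP could carry a +4 transcript past +13 until it stops before +16. That also gives a sharp 12-mer, absent from every control. For now, I would report the +1 share only as between zero and about half.

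To narrow it, repeat the reaction and inactive-enzyme control with [γ-32P]ATP as the only label, skipping phosphatase, so that only A-initiated chains show. Measure the long-to-short signal ratio, r. Then take the long and short intensities, L and S, from the UTP-labelled reaction. Read-through contributes rS to the longer band, and all three products carry two labels, so the +1 share is (L − rS)/(L + S), provided further read-through is negligible.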